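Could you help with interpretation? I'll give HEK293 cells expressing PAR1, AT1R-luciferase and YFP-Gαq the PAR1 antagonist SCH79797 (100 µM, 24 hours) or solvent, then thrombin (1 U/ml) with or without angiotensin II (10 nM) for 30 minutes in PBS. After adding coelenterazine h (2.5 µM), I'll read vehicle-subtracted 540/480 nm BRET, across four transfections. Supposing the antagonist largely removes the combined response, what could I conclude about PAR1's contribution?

If I imagine wrongly crediting PAR1 despite clean controls, I trace the mistake to the pretreatment, because solvent wells cannot reveal what else the drug does. SCH79797 blocks PAR1 at roughly 0.1 to 1 µM, and it can arrest growth and kill cells independently of PAR1 at low micromolar concentrations or below. At 100 µM for 24 hours, I think severe injury is likely. Injured cells would lose responses to either agonist, while surviving luciferase could still give a respectable ratio. Vehicle subtraction would then return nearly zero, just as specific blockade would.

I also wonder about optical interference from retained compound. Washing and subtracting drug-matched wells should reduce that, so it worries me less than toxicity, which could explain the entire loss.

I therefore couldn't conclude anything about PAR1's contribution, and my likeliest reading would be nonspecific damage. I'd repeat with roughly 0.1 to 1 µM for 30 minutes, checking viability and raw 480 nm counts, and confirm with vorapaxar. The telling comparison is angiotensin II alone, with and without antagonist, ideally also without transfected PAR1. If that response survives while thrombin's added effect disappears, I could credit that added effect to PAR1.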